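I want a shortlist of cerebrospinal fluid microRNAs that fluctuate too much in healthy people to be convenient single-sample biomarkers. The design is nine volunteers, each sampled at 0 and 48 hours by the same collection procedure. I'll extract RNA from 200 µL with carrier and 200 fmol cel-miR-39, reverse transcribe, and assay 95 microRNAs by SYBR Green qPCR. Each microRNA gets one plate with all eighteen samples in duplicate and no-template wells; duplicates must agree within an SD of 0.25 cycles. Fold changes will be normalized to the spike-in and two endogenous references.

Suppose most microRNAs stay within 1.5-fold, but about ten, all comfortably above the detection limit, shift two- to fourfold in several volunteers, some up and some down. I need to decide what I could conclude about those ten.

If the shortlist proved wrong despite clean controls, one suspect would be a PCR handling or run error. A two- to fourfold shift requires one to two cycles, far beyond the permitted duplicate scatter. Both time points share a plate, so plate-wide offsets cancel, and an extraction or reference error would move most microRNAs in that sample together. An error would have to affect both duplicates, in several volunteers, for these ten assays while sparing the rest. That is unlikely, and low-copy sampling noise is also a poor explanation for signals comfortably above the detection limit.

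The step least visible to the controls is collection. Cerebrospinal fluid contains so little RNA that a trace of blood in either tap could raise particular microRNAs severalfold, producing shifts in either direction with perfect duplicates. To explain the whole list, however, the ten would have to be blood-enriched and move together in the same samples. That is plausible for members such as miR-451a or miR-16, and can be checked from their identities, their covariation and any red cell counts. Even then, sensitivity to an ordinary lumbar puncture is a practical drawback for a single-sample marker. A reaction to the first puncture is also possible, but should mainly push a given microRNA in a consistent direction.

The ten can reasonably be shortlisted as showing substantial within-person variation over 48 hours under this collection procedure, well beyond PCR error. They are poor candidates for single-sample biomarkers unless the disease effect clearly exceeds that two- to fourfold range. Any that track blood should be marked as collection-sensitive, since cleaner sampling might rescue them. The data do not establish the cause or rhythm of the changes, but the shortlist does not require that.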